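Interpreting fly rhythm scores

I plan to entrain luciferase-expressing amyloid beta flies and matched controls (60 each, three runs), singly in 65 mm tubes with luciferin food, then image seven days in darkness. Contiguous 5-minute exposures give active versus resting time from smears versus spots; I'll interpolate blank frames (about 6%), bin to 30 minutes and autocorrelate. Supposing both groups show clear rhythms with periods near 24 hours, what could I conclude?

A resting fly leaves a spot and a walking fly leaves a smear, so these scores measure locomotor behaviour, with luciferase serving to make the fly visible. The natural question is whether faint smears in 5-minute exposures are too crude for that job. They will miss small movements and cannot resolve brief bouts, but a daily rhythm consists of changes lasting hours. You have 288 frames per cycle for seven cycles, pooled into the 30-minute bins commonly used for circadian analysis.

Random scoring errors would lower the autocorrelation peak without moving it appreciably. That would matter if a group looked arrhythmic, since you would have to distinguish lost rhythm from poor detection. Clear rhythms in both groups show that the measurement was good enough. Filling in about 6% of frames is also far too little to plausibly create strong daily cycles. With 60 flies per group and three runs, a gross loss of rhythmicity or a period shift of several hours should be evident, while any claim about subtler differences would rest on the estimated differences and their confidence intervals.

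You could conclude that the amyloid beta flies, like their controls, retain a free-running rest and activity rhythm with a period near 24 hours. At the age and expression level tested, amyloid beta does not abolish circadian control of locomotion or markedly change its period.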